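A vaccinated trout can have a belly swollen with fluid and still earn a mild side-effect score. The customary scale mainly grades adhesions between organs, so injury without adhesions barely registers. Any test that requires harm to take one form will flatter treatments that cause another.

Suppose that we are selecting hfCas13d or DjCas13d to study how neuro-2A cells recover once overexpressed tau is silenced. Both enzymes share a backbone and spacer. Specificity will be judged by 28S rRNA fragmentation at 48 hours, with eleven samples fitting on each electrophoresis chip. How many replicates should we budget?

This plan also admits only one form of harm, and replication cannot reveal the others. Fragments correspond to adhesions, and disturbed messenger RNAs to the unscored fluid. DjCas13d leaves rRNA whole while altering hundreds of genes, whereas the cleaner hfCas13d sometimes fragments it, perhaps through a substrate preference. We could choose DjCas13d and mistake its effects for recovery from tau.

Give rRNA no vote, even for exclusion, and spend the replicates on an untargeted mCherry reporter in the shared backbone. Two enzymes, each with targeting and non-targeting guides in quadruplicate, need sixteen wells. At 48 hours, calculate each enzyme's retention as targeting over non-targeting fluorescence, after background subtraction. At comparable knockdown, prefer retention nearest one, testing the enzyme-by-guide interaction in a two-way ANOVA.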